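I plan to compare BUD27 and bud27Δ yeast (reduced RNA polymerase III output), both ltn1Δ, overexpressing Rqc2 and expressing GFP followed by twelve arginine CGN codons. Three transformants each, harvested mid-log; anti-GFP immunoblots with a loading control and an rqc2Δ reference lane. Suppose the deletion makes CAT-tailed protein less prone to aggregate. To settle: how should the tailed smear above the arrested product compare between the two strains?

The tailed smear should be present in both strains. In bud27Δ, more of the tailed protein should run just above the arrested product, and less should appear as very high molecular weight material or stay in the well.

Tail addition produces the short smear, whereas detergent-resistant aggregation moves tailed chains to the top of the gel. Reducing aggregation therefore shifts the distribution towards the monomeric smear. Its absolute intensity need not rise, because soluble chains may also be degraded more readily. The rqc2Δ lane marks the untailed product.

Could reduced polymerase III output abolish stalling and so mimic lower aggregation? That is unlikely, because arrest here comes from poorly decoded arginine codons and a polybasic nascent chain. Lower tRNA supply would leave the charge unchanged and, if anything, slow decoding further. The blot also reports on this directly, since an arrested band with a smear above it requires both stalling and tailing.

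I'll keep the stacking gel during transfer and compare the smear's share of total GFP signal across the three transformants.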